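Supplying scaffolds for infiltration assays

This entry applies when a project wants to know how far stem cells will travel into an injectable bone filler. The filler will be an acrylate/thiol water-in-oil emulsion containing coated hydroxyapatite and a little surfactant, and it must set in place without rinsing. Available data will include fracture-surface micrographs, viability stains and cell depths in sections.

Depth readings say little about migration unless the pores connect, so settle the surfactant timing first. Addition just ahead of the last water gives stable, connected foam. The evidence against the alternatives is preliminary: routine premixing yields no stable emulsion, and addition at the very end yields closed pores.

1. Make two lots of 90 mol% neopentyl glycol diacrylate and 10 mol% 1,4-butanedithiol. Give one 1 wt% benzoyl peroxide and the other 1 wt% trimethylaniline, so curing waits until they meet.
2. Disperse 8.5 wt% sieved, myristic acid-coated particles (53 nm mean, 17–38 µmol/m² coverage) in both. This is a compromise, because 12% closes pores and 5% impairs cell attachment and survival.
3. Allot each lot enough 1% w/v calcium chloride solution for 68.5% of its emulsion volume. Divide this into three so that some water can follow the surfactant.
4. Incorporate the first two portions individually with 25-second bursts of shaking, which forms droplets with particles alone.
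5. Introduce 2.5 wt% polyglycerol polyricinoleate in an equal mass of the thiol, then shake in the remainder. The surfactant opens pores, though it also shrinks them and slightly reduces viability.
6. Pass both emulsions through a static mixer to unite the curing agents, and leave overnight at 37 °C.
7. Make small companion batches with surfactant before and after all the water, because laboratories report differing outcomes. Keep dose, dilution and mixing equal to isolate timing.
8. Note separation, then look for windows by electron microscopy, since stability does not prove openness.
9. Assess viability on unrinsed foam, because that is what cells will meet.

If nothing is stable, review the coating and mixer. If only closed foam results, try fewer particles or more surfactant and reassess viability.

Expect modest interconnection. Whether cells can migrate through this material remains unknown, so report window images alongside depths. Begin the infiltration assay with the simplest preparation that proves stable, open and tolerated.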